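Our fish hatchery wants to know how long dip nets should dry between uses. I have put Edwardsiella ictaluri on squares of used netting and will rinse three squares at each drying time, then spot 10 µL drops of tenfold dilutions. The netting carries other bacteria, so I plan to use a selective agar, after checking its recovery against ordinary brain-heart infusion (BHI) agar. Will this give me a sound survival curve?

Put bovine liver catalase at 100 U/mL in both the selective agar and the BHI reference. On ordinary BHI, E. ictaluri can grow in patches instead of separate colonies, probably because peroxide in the medium stops lone cells from growing. Your two media could therefore agree while both undercount, making the nets seem clean too soon.

Cool the autoclaved agar to 45–50 °C and mix in freshly dissolved, filter-sterilized enzyme. A powder rated at 2,500 U/mg takes 40 mg per litre. Pour promptly and refrigerate the plates in the dark.

This remedy comes from experience with one strain, so first spot a pure culture on BHI with and without catalase. Then measure your selective agar's recovery against the supplemented BHI.

Incubate the rinse plates at 30 °C, looking the next morning and at 48 hours to find when counts settle. Count only distinct colonies. Multiply the mean per drop by the dilution factor and divide by 0.01 mL, then multiply by the rinse volume in millilitres to obtain CFU per square.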